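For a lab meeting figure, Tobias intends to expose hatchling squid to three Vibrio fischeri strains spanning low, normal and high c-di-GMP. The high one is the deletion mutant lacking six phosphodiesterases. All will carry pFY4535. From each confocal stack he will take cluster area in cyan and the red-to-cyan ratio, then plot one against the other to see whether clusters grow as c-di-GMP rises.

Tobias needs to change the design before inoculating. His high strain will show small, diffuse groups with this sensor, so the plot would suggest that abundant c-di-GMP hinders aggregation. Yet that strain outdoes the low strain in aggregate size when both carry constitutive GFP. Measuring area in cyan offers no protection, as the cyan signal comes from the same sensor-bearing cells.

He should add a separate set of squid for each strain, using bacteria whose only label is GFP on pVSV102. Both sets should receive the same dose and be imaged at 3 hours. The GFP set will supply areas and counts, with animals lacking aggregates counted as zeros.

The sensor can still distinguish the low strain from wild type in squid. Where their aggregates match the GFP versions in size, number and compactness, he can report background-subtracted red divided by background-subtracted cyan.

The figure should become two panels. One should show GFP morphology for all three strains, and the other should show host ratios for the matching strains, with the high strain's value withheld.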